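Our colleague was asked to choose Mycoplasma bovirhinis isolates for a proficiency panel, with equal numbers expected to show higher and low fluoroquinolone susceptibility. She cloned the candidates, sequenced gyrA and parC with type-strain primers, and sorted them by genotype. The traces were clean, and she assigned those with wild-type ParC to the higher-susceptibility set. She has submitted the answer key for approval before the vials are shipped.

The key should be held until the candidates have been typed for parC′. This divergent homolog frequently accompanies parC, escapes type-strain primers, and can be the sole site of a Ser80 substitution. Her clean traces say nothing about it. A participating laboratory could correctly measure a high minimum inhibitory concentration (MIC) and be marked wrong.

She should retrieve parC′ from field-isolate genomes, design primers whose 3′ ends distinguish its flanks from those of parC, and verify the products from an isolate carrying both. Every candidate then needs separate gyrA, parC and parC′ results. Those with GyrA Ser83 and either homolog's Ser80 substituted, in Escherichia coli numbering, belong in the low-susceptibility set. The other set may contain only isolates that are wild type in each ParC homolog they possess. Remaining patterns need MICs, and failure to amplify both homologs is an invalid result.

Because parC′ has not been functionally tested and the groups overlap slightly, she should also measure MICs for the final selections and replace borderline isolates.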